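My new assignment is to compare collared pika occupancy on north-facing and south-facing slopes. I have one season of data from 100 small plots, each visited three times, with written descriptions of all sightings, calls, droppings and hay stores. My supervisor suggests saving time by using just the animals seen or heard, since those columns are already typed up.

Hearing a pika doesn't prove it was inside the plot, while fresh droppings glued together by mucus do show current occupancy. That shortcut would keep errors and discard confirmations.

I'll enter everything and grade each observation. Mucus-bound droppings and confident sightings count as certain, while calls, or loose droppings or hay alone, remain doubtful. In my model, each sign will have one detection probability for occupied plots and another for empty ones. The latter is zero for certain observations, so those confirm their plots and let me estimate both rates before comparing slopes.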